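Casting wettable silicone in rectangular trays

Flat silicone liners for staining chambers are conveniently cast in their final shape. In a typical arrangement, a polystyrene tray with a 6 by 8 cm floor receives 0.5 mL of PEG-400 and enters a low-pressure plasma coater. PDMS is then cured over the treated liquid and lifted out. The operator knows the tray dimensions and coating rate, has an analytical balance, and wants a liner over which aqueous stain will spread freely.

The decisive quantity is the depth of the liquid. Half a millilitre looks sparing, yet it makes a layer about 100 μm deep, whereas transfer requires 20–30 μm. Plasma produces a corrugated skin whose valleys descend some 20–50 μm. These are thought to stand on the tray floor. In liquid deeper than about 50 μm, the skin remains incomplete or is lost during casting, and the liner emerges hydrophobic.

A suitable film is made by adding an excess and letting it run off. The tray is activated with Ar/O2 plasma, weighed, flooded with about 5 g of PEG, and drained under vacuum, facing downward at about 35°. A second weighing gives the retained mass m in grams, and the depth in micrometres is 10,000m/(1.123 × 48). The target is 0.11–0.16 g, excluding liquid on the walls. Only then is the tray coated, and only a continuous matte skin receives PDMS.

Experience with other vessels and coaters is limited. An hour of draining is therefore a starting point, to be adjusted by weight and verified by contact angles.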